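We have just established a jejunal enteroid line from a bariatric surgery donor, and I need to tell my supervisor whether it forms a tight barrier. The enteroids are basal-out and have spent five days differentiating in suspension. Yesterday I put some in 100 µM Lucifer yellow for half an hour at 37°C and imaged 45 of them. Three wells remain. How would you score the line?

Use the remaining wells to measure dye retention. Healthy enteroids like yours can pump Lucifer yellow into their lumens, probably via BCRP, so yesterday's brightness cannot establish leakage.

Load as before, then follow the lumen-to-bath intensity ratio, R, for 90 minutes in calcium-containing medium. Finish with 30 minutes of EDTA exceeding the divalent cations. Pass enteroids that brighten, keep R(t)/R(0) near one after loading, and dim sharply with EDTA. Those that never brighten remain unresolved.

Not every lab sees this accumulation, so confirm the pattern in one well first.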